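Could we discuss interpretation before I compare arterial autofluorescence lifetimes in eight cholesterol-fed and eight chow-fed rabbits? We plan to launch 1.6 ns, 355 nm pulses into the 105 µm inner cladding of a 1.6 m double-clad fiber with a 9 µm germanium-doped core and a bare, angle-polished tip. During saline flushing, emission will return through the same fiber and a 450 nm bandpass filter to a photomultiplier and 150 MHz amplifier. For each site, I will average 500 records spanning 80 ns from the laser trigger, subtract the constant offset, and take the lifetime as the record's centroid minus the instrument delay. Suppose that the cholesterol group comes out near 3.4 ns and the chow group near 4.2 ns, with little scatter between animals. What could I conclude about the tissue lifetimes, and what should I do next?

A shorter lifetime is plausible in lipid-rich arteries, but your centroid measures it only if the record contains tissue emission alone.

The pulse width and amplifier response are not fundamental obstacles, because centroids add under convolution and a correct delay calibration removes their contribution. Saline flushing largely deals with blood, and a well-blocked filter rejects reflected 355 nm light.

The fiber is harder to dismiss. Light launched into the inner cladding still crosses the germanium-doped core, which can luminesce under ultraviolet excitation, including within your passband. Offset subtraction removes very slow emission, but any fast component survives both subtraction and averaging.

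That component could also arrive early. With a group index near 1.5, the round trip takes 2 × 1.6 m × 1.5 ÷ 0.30 m/ns = 16 ns. Prompt light generated along the fiber would thus precede the tissue signal by up to 16 ns, within your record.

For illustration, background centered 8 ns before the tissue onset and contributing 6.5% of the signal would turn 4.2 ns into 0.935 × 4.2 + 0.065 × (−8) ≈ 3.4 ns. If diseased arteries are simply dimmer, the same background would pull their centroids earlier with no lifetime change. Little scatter would not exclude such a systematic effect.

You could therefore conclude that the centroids differ, but not yet that the tissue lifetimes differ or equal those values. I think some fiber contribution is likely, although I cannot tell how much of the gap it would explain.

Before comparing rabbits, record a blank with the tip in saline, far from any surface, at unchanged launch, pulse energy and gain. Subtract that waveform from the tissue records, confirm that any early signal disappears, and recompute the centroids. A difference that survives would support a real lifetime change.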